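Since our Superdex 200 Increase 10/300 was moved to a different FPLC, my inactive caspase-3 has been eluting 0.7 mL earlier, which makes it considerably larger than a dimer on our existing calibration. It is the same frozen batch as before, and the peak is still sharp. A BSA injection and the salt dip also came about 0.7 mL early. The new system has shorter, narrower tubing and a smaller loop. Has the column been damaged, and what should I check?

Your column is almost certainly fine, and so is your caspase. Shorter, narrower tubing and a smaller loop reduce the volume between injection and detection, so everything appears earlier by the same amount. The matching shifts in BSA and the salt dip show exactly that. A damaged bed would usually give broad or tailing peaks.

The old calibration simply doesn't apply to this system. Adding 0.7 mL to your new elution volumes will do for a quick comparison, and puts the caspase back where it was. For numbers you want to report, I'd do the following:

- Rerun your standards, including a void marker, with the loop, sample volume and flow rate you will normally use. Label the new curve with the instrument and loop.

- Check that the delay volume between the UV cell and fraction collector matches the tubing now fitted, or your fractions won't line up with the trace.

- Confirm that the column's pressure limits are entered on the new system, since those settings may not have moved with it.

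There is no need to clean or replace the column. If you copied over a method with a fixed collection window, move that window about 0.7 mL earlier so you don't lose the front of your peak.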